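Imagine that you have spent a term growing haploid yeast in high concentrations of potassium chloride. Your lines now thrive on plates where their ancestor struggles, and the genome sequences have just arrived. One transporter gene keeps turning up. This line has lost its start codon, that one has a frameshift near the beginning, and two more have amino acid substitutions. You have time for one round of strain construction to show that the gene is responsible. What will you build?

Build the mutations you found. Put the exact changes, including a missense allele and an apparent null, into the ancestor's own copy of the gene. Spot them beside the ancestor and evolved clones on the original potassium medium. Matching the evolved clone shows sufficiency.

Why not just delete it? Because a gene that looks broken may still do something. Deletions often mimic such alleles, but they can have the opposite effect under selection, even while agreeing on related stresses and reporters. Use the deletion only for comparison, or you could reject the right gene.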